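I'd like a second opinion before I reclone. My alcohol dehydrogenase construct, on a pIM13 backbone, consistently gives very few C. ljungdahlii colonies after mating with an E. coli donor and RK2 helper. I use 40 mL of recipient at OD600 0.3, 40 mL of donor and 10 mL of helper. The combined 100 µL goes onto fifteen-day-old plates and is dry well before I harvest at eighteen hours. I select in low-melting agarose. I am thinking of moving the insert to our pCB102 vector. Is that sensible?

Yes, move the insert to pCB102. The replicon can change colony yield in this species by around two orders of magnitude, and pIM13 is the poorer of these two choices.

I would ask you to postpone cloning if your cells were sitting in liquid overnight. Recently poured plates, generous volumes and sealed bags all keep a mating wet, which lowers transfer and can make a good vector look bad. But your 100 µL dries out on agar that has aged for over two weeks, and you already use plenty of cells. That explanation does not fit, so keep your mating procedure.

Retain the same marker, transfer origin and expression cassette if you can. Mate the old and new constructs in parallel from one recipient culture, and include empty pCB102 vector to show whether the insert itself causes trouble. Allow three to seven days for colonies and compare transconjugants per recipient, since your gain may differ. Finally, recover the new plasmid from a few clones into E. coli and digest it to confirm that it arrived intact.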